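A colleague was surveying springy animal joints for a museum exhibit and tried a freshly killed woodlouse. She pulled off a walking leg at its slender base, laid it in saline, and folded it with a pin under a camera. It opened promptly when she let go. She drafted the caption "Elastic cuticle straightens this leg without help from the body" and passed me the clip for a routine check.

The caption goes beyond the footage. A narrow base can retain hemolymph, so folding may pressurize the leg, and that fluid then pushes it open. She should cut away the basal segment and repeat the bend. Abrupt slowing would point to pressure inside the leg. She should then isolate one joint, cutting both neighboring segments at mid-length and leaving the ends open. Fast extension there would support elasticity, although failure could partly reflect cutting damage. For now, her clip shows only that the leg opens without the trunk.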